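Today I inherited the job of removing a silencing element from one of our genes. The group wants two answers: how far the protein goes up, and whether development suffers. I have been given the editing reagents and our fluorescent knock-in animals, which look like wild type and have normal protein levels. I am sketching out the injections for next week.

I must put the identical deletion into untagged animals too, with their own round of injections. Our fusion could be slightly feeble despite its normal looks and abundance, and then a surplus might seem harmless when surplus native protein would cause defects.

That gives me four lines, counting both parents. The tagged pair answers the expression question through background-corrected fluorescence, mutant over parent, in matched cells and stages. The untagged pair answers the developmental question. Our tag may be innocent, so I'll grade all four. Similar mRNA increases with milder tagged defects would suggest otherwise.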